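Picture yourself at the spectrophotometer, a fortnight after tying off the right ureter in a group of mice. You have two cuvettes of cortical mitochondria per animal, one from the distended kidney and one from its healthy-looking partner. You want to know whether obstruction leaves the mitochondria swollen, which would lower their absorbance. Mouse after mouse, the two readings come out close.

What have you learned? Only that the sides resemble each other. That healthy-looking partner has been doing extra work in an injured animal, and its mitochondria may be badly affected too. Subtract one reading from the other, and whatever they share disappears, however carefully you pipette. To measure what obstruction did, you need mice that had the same surgery without the ligature. Harvest these shams on the same day, assay everything together at equal protein concentration, and compare each kidney with them. Now you can tell whether neither side changed or both did.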